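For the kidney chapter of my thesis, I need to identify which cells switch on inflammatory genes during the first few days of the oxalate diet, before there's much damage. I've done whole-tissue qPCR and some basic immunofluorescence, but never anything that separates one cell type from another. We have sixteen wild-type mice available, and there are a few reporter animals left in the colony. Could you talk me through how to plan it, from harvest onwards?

I'd use RNAscope with cell markers on sections. It shows which cells make the transcripts and whether they sit beside crystals, without digestion, which itself induces inflammatory genes.

1. Use four mice each for control diet and days 1, 2 and 4, all the same sex, staggering the starts to harvest together.

2. Collect blood for urea and creatinine, then perfuse with cold PBS. Snap-freeze one kidney. Halve the other, fix in 10% neutral buffered formalin for 24 hours at room temperature and embed in paraffin.

3. Run qPCR on part of the frozen kidney for Ccl2, Cxcl1, Il1b and Il6, plus Havcr1 and Lcn2 for injury. Check damage with PAS and crystals under polarised light.

4. Probe the two or three earliest rising genes, pairing them with Lrp2 for proximal tubule, Umod for thick ascending limb, Aqp2 for collecting duct or Adgre1 for macrophages. Pilot the positive and negative control probes first, and put weak targets in far red, as tubules autofluoresce strongly.

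5. Count positive cells by type and region in QuPath, blinded, with each mouse as one replicate.

Keep the reporters as an optional extra at the best time point, if they report a relevant pathway. If they're NF-κB-GFP, staining may miss a mild sterile response even when an LPS control is bright, so let the transcripts decide and don't exclude a cell type for lacking GFP. If your candidates stay flat or you want an unbiased survey, use the remaining frozen tissue for single-nucleus RNA sequencing, though it captures immune cells less well.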